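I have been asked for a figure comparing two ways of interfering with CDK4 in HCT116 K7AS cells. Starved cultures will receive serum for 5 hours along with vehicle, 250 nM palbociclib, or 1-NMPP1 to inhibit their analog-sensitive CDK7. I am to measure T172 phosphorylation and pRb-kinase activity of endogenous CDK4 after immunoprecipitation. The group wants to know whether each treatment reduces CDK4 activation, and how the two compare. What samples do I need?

The natural first move is one cyclin D1 pull-down per treatment. That would serve for 1-NMPP1, since CDK7 inhibition strips phosphorylated CDK4 from cyclin D1 and p21 pull-downs alike. But it would make palbociclib look inert. With that drug, phosphorylation and activity hold up in the cyclin D1 pull-down and decline in the p21 one. I can count on that pattern recurring here, though I have no fold change to expect because the blots weren't quantified. The likeliest explanation is that the active complexes are no longer carrying p21.

So I need both pull-downs from every lysate, with both measurements, in separate panels. The p21 panel alone won't distinguish the treatments, because both lower it.

I will also save lysate for pRb phospho-T826 and add a starved dish. That T826 drops at 250 nM is little more than lab experience, so I want to see serum raise it and palbociclib lower it. If it stays high, I will revisit dose and timing. If it drops, I will keep 250 nM regardless of the cyclin D1 activity.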